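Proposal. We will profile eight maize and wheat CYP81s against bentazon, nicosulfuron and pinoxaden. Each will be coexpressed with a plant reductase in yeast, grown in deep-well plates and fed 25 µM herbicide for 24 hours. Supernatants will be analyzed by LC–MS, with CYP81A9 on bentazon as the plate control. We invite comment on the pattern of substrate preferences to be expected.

Review. One procedure is applied here to chemically unlike compounds and verified with just one of them. Uniform treatment looks fair, but a method has preferences of its own, and these get recorded as preferences of the enzymes.

I expect informative bentazon results and perhaps small pinoxaden peaks. The nicosulfuron column may be empty whatever the enzymes can do. Intact yeast can fail to yield its product even when their microsomes are active, most likely because the herbicide enters poorly. The plate control would pass, and the panel would seem more selective than it is.

Moving everything to microsomes would only move the gap, since some wheat CYP81s show pinoxaden oxidation in cells alone, for reasons not yet established. Either format can miss an active enzyme, so please assign them by substrate.

Test nicosulfuron at 200 µM in microsomes, with 250 µg of protein per 100 µL and 1 mM NADPH, for 20 to 120 minutes at 28 °C. Include CYP81A9 on nicosulfuron, empty-vector membranes and reactions lacking NADPH. Keep the 24-hour feeding for bentazon and pinoxaden, adding empty-vector wells for both. Treat a column's negatives as validated only when a known oxidizer of that herbicide succeeds in the same format.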